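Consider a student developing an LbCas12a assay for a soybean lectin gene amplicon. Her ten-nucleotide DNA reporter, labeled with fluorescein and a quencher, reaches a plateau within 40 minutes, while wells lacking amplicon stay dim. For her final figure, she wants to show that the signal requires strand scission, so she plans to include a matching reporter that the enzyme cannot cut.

The customary choice is a reporter made entirely with phosphorothioate linkages or 2′-O-methyl sugars, but activated LbCas12a cleaves both. The student would see her control brighten and might wrongly blame contamination.

She should specify locked nucleic acid (LNA) at all ten positions. Mixing LNA with DNA merely delays cleavage or steers it toward particular sites.

Because support for this rule is narrow and laboratories disagree, any new control needs validation. Incubate 200 nM reporter at 37 °C with 50 nM enzyme and 50 nM guide, with and without 20 nM target, well beyond the assay's duration. Run plain DNA alongside it. The cleaved fraction is (F − F0)/(Fmax − F0), where F and F0 are the readings with and without target, and Fmax comes from equimolar, fully digested DNA bearing the same labels. This fraction should remain indistinguishable from zero while the DNA signal climbs.

Finally, sample a 500 nM reaction over time, heating aliquots at 65 °C for 10 minutes. A 20 percent polyacrylamide, 8 M urea gel should show only full-length reporter.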